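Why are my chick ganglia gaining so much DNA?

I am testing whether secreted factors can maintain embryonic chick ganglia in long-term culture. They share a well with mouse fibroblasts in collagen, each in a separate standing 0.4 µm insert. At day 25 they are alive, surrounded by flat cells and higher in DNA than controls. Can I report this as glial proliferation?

Total DNA counts cells regardless of origin, and yours may include mouse fibroblasts. They can reach an adjacent insert within roughly three weeks and overgrow its contents, despite 0.4 µm membranes. Evidence is slim and labs report mixed results, so check yours.

Photograph the ganglia before rinsing. Then test them, flat cells included, by mouse-specific PCR, with source gel and unexposed ganglia as positive and negative controls. Confirm positives with a mouse-specific stain, report their frequency, and reanalyze without them. Until separation is verified, claim neither glial proliferation nor contact independence.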